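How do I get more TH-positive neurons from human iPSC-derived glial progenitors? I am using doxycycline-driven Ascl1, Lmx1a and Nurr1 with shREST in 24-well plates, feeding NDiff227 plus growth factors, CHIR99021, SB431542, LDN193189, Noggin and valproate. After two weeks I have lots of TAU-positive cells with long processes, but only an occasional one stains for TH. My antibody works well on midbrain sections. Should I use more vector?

Fix the medium first. From day 3, use B27/Neurobasal with your growth factors and continued 2 µg/mL doxycycline. Remove CHIR99021, all three SMAD inhibitors and valproate. Your present base and additives, particularly CHIR99021, allow glia to become TAU-positive neurons while leaving TH scarce. An improvement of around tenfold is plausible, though replication is sparse, so count TH per well in both media across independent batches. This advice is specific to glial progenitors. Anyone converting fibroblasts should keep CHIR99021 and the SMAD inhibitors, in DMEM/F12:Neurobasal with N2.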